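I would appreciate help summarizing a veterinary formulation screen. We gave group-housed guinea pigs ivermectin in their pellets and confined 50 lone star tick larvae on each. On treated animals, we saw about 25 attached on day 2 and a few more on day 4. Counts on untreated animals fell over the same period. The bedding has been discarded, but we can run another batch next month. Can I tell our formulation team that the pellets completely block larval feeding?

The detail that matters is that your treated counts went up. Larvae must have attached late or been missed at first, so others could have fed and left without lowering the total. Dead larvae also stay attached. Subtracting the counts and rounding negatives to zero would give you a perfect score that the data cannot support. For this batch, say that there was no net detachment and that completed feeding was not measured.

Build next month's run around catching the larvae that finish.

1. Put 50 larvae on each of about ten treated guinea pigs and ten concurrent controls.
2. Keep each animal in its own wire cage over a tray of water, with flooring approved by your veterinarian. Make sure detached larvae can reach the water, and collect any retained in the capsule.
3. Search twice a day from infestation through day 4, and carry on for as long as live larvae are feeding. Sort each animal's catch into flat and replete.
4. Work out 100 × (C − T) / C, where C is the average replete catch per control and T is the average per treated animal. Give your team this figure.
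5. Maintain the replete larvae for about eight weeks, then redo the calculation with nymphs per animal, since some fed larvae never molt.
6. Analyze guinea pigs as the replicates, state how many produced replete larvae, and compare each treated animal's catch with its plasma ivermectin. One animal that ate little could explain every survivor.
7. Verify that all controls produced replete larvae, and compare how many of the applied larvae you can account for in each group. Unequal losses can skew the answer.

Attachment counts tend to flatter a systemic drug, but evidence on how much is limited and may not transfer to your species. You can check by recording both measures next month. Performance outside capsules will need its own test.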